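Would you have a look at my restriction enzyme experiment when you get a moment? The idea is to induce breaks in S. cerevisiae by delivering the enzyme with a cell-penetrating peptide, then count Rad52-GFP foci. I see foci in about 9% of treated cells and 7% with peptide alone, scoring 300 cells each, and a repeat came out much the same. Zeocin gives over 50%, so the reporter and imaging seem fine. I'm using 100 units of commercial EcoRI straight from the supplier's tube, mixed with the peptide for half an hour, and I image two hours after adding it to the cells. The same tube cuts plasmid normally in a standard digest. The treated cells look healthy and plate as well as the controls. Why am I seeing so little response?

Most likely, too little active enzyme reaches the nucleus. I'd check these in order:

1. The input is poor. A hundred units is very little protein, and storage detergent and albumin can disrupt peptide complexes. Try roughly 1 µM carrier-free, buffer-exchanged EcoRI with a 10 to 20-fold molar excess of peptide, and titrate upward.
2. The buffer or growth phase limits uptake. Harvest from YPD below an OD600 of 1, and compare your delivery buffer with 10 mM MES, pH 6.0, without added salt.
3. The peptide inhibits EcoRI. Digest plasmid with your actual mixture in magnesium-containing buffer, and reduce the peptide if cutting fails.

Run that digest first, then vary dose and buffer, including peptide-only controls. Leave the wall on, since the peptide reagent Xfect carries even large proteins into intact S. cerevisiae. Other peptides may differ, so if yours still fails, try Zymolyase spheroplasts in 1 M sorbitol.

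Score budded cells separately, since G1 cells rarely form Rad52 foci and clean ends can simply religate. If nothing improves, try electroporation, with galactose-inducible EcoRI as a positive control.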